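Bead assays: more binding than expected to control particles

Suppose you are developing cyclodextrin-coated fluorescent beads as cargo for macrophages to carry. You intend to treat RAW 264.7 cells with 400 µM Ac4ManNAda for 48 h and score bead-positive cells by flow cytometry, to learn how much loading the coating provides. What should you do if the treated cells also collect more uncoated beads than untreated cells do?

Possible cause: The macrophages themselves have changed. This labeling activates RAW 264.7 cells without cyclodextrin, pushing CD86, F-actin and migration close to LPS-induced levels. How much that affects your particular beads needs measuring, but subtracting untreated cells would credit any such effect to the coating.

Checks: Stain CD11b and CD86 on labeled cells, vehicle cells, and cells exposed for 48 h to 400 µM amantadine or 2 mM ManNAc. Higher CD11b with amantadine but not ManNAc points to the tag, provided both keep at least 70% of the untreated MTT signal. Include 400 µM Ac4ManNAc to test for acetylated-sugar stress, and screen the labeling reagent for endotoxin. Do not rely on next-day nitrite, which misses this activation.

Action: Offer one labeled batch equal numbers of uncoated beads, coated beads, and coated beads pre-blocked with excess amantadine. Use the uncoated result as the baseline. Some specific binding may survive the block, so report the blockable loading above baseline as a cautious estimate of what host-guest binding provides.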